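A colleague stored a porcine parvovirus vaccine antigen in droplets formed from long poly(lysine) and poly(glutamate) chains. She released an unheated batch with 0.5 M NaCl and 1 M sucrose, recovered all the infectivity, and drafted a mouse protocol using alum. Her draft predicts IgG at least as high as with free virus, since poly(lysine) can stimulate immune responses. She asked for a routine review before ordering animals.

The draft should predict lower IgG than with free virus. Recovered infectivity does not establish immunogenicity, and the carried-over polymers are more likely to hinder than help. They could hide dominant epitopes while sparing receptor sites, or occupy the alum. Salt and sucrose could also contribute. Support for this direction is limited and the cause is unsettled, so I recommend these additions.

1. Examine the material microscopically at injection concentration, because this release solution can leave droplets. Assay antigen in both phases.
2. Compare antibody binding in solution at equal capsid concentrations. Weaker binding after release suggests masking.
3. Pellet the alum and calculate adsorption as 1 − (supernatant antigen / total antigen). Use an alum-free blank, since droplets also sediment.
4. Pilot released virus against free virus in buffer, in release solution, and in release solution with polypeptides. Match doses and include polypeptides alone.

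Judge the outcome by the geometric mean IgG titer ratio and its confidence interval. If it falls short, try removing the polymers before adding alum, and confirm that untested remedy by immunization.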